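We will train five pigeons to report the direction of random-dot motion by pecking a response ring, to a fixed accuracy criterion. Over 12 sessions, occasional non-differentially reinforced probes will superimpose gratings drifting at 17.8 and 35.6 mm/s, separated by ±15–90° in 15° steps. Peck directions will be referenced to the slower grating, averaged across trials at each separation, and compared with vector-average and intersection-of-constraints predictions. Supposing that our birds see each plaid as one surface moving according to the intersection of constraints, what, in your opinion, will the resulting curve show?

Let's stand where the pigeon stands. We have been pecking in the direction of moving dots for food, and suddenly a plaid appears. We see one surface sliding along, peck accordingly, and return to dots. Could we learn over 12 sessions that plaids don't deserve attention? Perhaps a little, but probes are occasional, their rewards favour no direction, and ordinary trials keep our habit profitable. Some extra scatter is likelier than a systematic turn.

Now let's draw that surface's motion. Its velocity must project to 17.8 mm/s along the slow grating's direction and 35.6 mm/s along the fast one's. At separation θ, its angle from the slow grating therefore satisfies tan φ = (2 − cos θ)/sin θ.

Could we produce the same average by following one grating on some trials and the other on the rest? That would give an intermediate direction resembling a vector average, but it must lie between the two components. At 15° separation, switching gives at most 15°, whereas the intersection lies near 76°. Switching therefore cannot imitate the result at small separations, and under our supposition the birds see one surface anyway.

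So, for separations of 15°, 30°, 45°, 60°, 75° and 90°, we expect circular mean peck directions near 76°, 66°, 61°, 60°, 61° and 63°, with mirror-image negative values for negative separations. The curve has two nearly flat branches, each rising in magnitude towards the smallest separation, with a jump in sign across zero. The vector average would instead climb steadily through about 10°, 20°, 30°, 41°, 52° and 63°. The predictions coincide at 90°, and our clearest evidence comes at 15–45°, where the birds should peck beyond even the faster grating's direction.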